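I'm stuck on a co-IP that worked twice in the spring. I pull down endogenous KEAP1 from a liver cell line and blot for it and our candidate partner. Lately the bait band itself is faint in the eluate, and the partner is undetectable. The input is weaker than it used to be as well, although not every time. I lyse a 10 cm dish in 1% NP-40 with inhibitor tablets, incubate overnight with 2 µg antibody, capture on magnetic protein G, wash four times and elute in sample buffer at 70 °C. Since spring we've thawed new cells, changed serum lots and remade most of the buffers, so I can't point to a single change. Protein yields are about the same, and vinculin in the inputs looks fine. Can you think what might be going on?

With the input down too, I'd first suspect KEAP1 is oxidising or staying in the pellet, which vinculin wouldn't reveal.

- Tired reductant can leave KEAP1 in upper disulfide-linked bands. Reheat leftover input at 95 °C with fresh 100 mM DTT and blot the whole lane. If it recovers, replace your sample buffer and try 20 mM NEM during lysis.
- Remade buffer may extract it poorly. If KEAP1 is in the pellet, remake the buffer, checking pH, salt and detergent.
- The new cells or serum may lower expression. If direct SDS lysates are weak too, compare an earlier vial and another serum lot.

Include spring lysate if you have any. If that now looks faint despite fresh DTT, replace the antibody. Hold off on IPs until the input recovers.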